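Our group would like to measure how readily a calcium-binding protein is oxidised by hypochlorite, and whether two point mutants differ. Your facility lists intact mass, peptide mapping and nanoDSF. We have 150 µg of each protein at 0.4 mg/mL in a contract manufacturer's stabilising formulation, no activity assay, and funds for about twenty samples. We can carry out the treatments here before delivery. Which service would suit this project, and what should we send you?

Use intact mass for a dose series, where oxidation appears mainly as +16 Da steps, then peptide mapping to locate the sites. NanoDSF only reports the effect on stability.

First, remove the formulation. Stabilisers such as methionine and histidine consume hypochlorite and could make all three proteins look resistant. Ask the manufacturer for the composition, especially any polysorbate, which survives desalting and interferes with mass spectrometry.

- Exchange each protein into 10 mM phosphate, pH 7.4, using two spin desalting steps, then remeasure concentration. Avoid Tris, HEPES and DTT.
- Keep calcium identical throughout, for example 0.1 mM if that saturates your protein. Millimolar levels can precipitate with phosphate.
- Check the hypochlorite stock that day in dilute NaOH at 292 nm (350 M⁻¹ cm⁻¹).
- Treat 10 µg portions with 0, 1, 3, 10 and 30 molar equivalents for 10 minutes at room temperature, then quench all with 5 mM methionine.

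Send these fifteen samples frozen, with sequences, buffer details and treatment conditions. Freeze the remaining protein, and use your last five slots to map all three proteins at the most informative dose, plus untreated wild type and one repeat. Allow about 20 µg each. If the mutants differ only slightly, spend those slots on replicates instead.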